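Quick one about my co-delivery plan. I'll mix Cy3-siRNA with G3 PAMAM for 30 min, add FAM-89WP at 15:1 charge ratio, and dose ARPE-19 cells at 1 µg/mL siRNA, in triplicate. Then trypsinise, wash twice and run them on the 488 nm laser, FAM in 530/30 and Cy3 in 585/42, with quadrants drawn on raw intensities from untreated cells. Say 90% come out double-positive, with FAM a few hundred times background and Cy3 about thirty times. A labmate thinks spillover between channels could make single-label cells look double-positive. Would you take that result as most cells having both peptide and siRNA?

The important quantity is how much of the 585/42 signal FAM alone would produce. Fluorescein has a long emission tail, and on typical settings its signal in that channel is roughly 10–25% of its signal in 530/30. Quadrants drawn on untreated cells account for autofluorescence but make no allowance for this spillover.

If the two channels have similar backgrounds, FAM at 300 times background would give roughly 30–75 times background in the Cy3 channel. The exact figure depends on detector gains and autofluorescence, but about 10% spillover is enough to explain the entire proposed Cy3 signal. Even a few percent would push peptide-only cells across the quadrant boundary. Cy3 is also excited inefficiently at 488 nm, so real siRNA fluorescence is at a disadvantage. Spillover in the other direction is small and could not explain the bright FAM signal.

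Peptide-only cells are physically plausible as well. At a 15:1 charge ratio, much of the peptide may remain free and enter cells independently of the complexes. The siRNA may well be delivered too, but these raw intensities would look much the same either way.

The result should therefore not be taken as showing that most cells contain both. It supports peptide association with most cells, while the siRNA-positive fraction remains unknown. The fix is to run the same formulation with FAM-peptide and unlabelled siRNA, and with unlabelled peptide and Cy3-siRNA, at identical settings. After compensation, the Cy3 gate should be set on the FAM-only sample, whose spread will be wider than that of untreated cells. Exciting Cy3 with a 561 nm laser, if available, would largely remove the problem. Only cells above that corrected gate should count as double-positive.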